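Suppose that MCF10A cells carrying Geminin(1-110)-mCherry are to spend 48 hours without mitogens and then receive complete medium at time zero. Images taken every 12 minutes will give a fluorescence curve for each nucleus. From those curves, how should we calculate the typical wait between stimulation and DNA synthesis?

The usual calculation takes the median reporter onset time, which counts these cells as replicating before synthesis is detectable.

The reporter accumulates when APC/C-Cdh1 switches off, at time T. EdU instead records synthesis during a pulse. A cell fixed at time F therefore supplies one EdU value at age a = F − T. Many cells together give a median curve, M(a). Define L as the age at which M clearly exceeds background.

The usual calculation assumes L = 0, which roughly holds in cycling cells. In this first cycle after starvation, L is about an hour, though that value has limited support. Either a late start or a slow one could produce it.

To obtain your own L, film released and cycling cultures with one onset rule. During S-phase entry, give 10 μM EdU for 15 minutes, fix, stain and match cells to curves. Build M with over 50 cells per bin, using one background criterion, and compare replicates.

If L is near zero, use T unchanged. Otherwise report T as APC/C-Cdh1 inactivation, and try median(T) + L as a population estimate of when synthesis becomes detectable.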